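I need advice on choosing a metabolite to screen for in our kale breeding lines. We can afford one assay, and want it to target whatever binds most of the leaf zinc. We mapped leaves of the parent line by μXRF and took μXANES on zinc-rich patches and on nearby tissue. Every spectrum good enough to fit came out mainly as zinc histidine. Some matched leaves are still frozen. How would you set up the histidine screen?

Before committing to histidine, measure bulk XANES on the matched leaves and compare it with the patches. Your nearby points were fittable because they contained enough zinc, so both sets may represent enriched tissue. They can agree while most leaf zinc sits in dilute tissue with another ligand, leaving you screening the wrong compound.

Keep the leaves frozen throughout, because grinding them fresh can mix zinc with vacuolar acids. Fit bulk and microbeam spectra using the same calibration and standards, including histidine and malate. Zinc histidine has an edge about 1 eV lower and a lower, broader white line.

If the bulk is also mainly histidine-like, your choice is supported. If it is mainly malate-like, consider an organic acid assay, remembering that this component can also represent citrate or hydrated zinc.

Evidence for such reversals is limited, and preparation can contribute, so confirm any mismatch with a broad beam on an intact frozen leaf. Until you have bulk data, treat the main ligand as undetermined.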